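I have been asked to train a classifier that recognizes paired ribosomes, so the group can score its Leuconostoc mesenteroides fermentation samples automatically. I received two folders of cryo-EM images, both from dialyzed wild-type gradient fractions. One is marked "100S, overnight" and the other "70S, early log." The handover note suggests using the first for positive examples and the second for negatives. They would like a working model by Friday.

Can I trust those negatives? This organism has long hibernation promoting factor (HPF), and a lone ribosome holding an HPF dimer can probably find a mate after the gradient. That second folder could be full of genuine pairs, which I would be teaching the model to reject. The evidence comes from another species, so I need to look. I will label particles by hand in both folders, confirm recurring 30S–30S contacts in averages, and accept positives from either. For an entirely negative dataset, I will request ribosomes from an HPF knockout.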